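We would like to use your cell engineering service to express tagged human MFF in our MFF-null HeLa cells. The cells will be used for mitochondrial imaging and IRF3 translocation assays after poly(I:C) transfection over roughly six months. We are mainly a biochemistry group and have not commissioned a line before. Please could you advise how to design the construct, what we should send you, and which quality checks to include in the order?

I would order a stable pool expressing N-terminally tagged MFF at close to endogenous levels, made by low-copy lentiviral transduction. Include empty vector pools of both the knockout and parental HeLa. AAVS1 knock-in is a good alternative if you need a defined integration site, but takes longer and costs more.

Keep the C-terminus free, because it anchors MFF in the outer membrane. HA or FLAG suits blots and fixed imaging, while HaloTag is better for following MFF live. Specify the splice isoform by accession number, ideally the predominant one in your parental cells, and add silent changes at the guide site if Cas9 is still present.

Excess MFF fragments mitochondria, so use a modest promoter such as PGK, with an IRES-linked resistance marker that your cells do not already carry. If expression is still too high, a doxycycline-inducible version lets you titrate it.

Stably expressed MFF can become excessively phosphorylated at an AMPK site, which preserves fission but suppresses antiviral signalling. This may not happen in low-copy HeLa pools, but consider a backup pool with that serine changed to alanine (mouse S146A, with numbering dependent on isoform). The mutant lacks normal metabolic regulation, so keep wild type as your main line.

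Please confirm shipping requirements first, but plan to send:

- Two or three vials each of knockout and parental cells, at about one million cells per vial, on dry ice.
- Culture conditions, passage numbers and a recent mycoplasma result.
- The guide sequences, knockout genotype and existing resistance markers.
- Your MFF plasmid or accession number, and details of a working antibody.

The order should include these checks:

- Construct sequencing, STR authentication, mycoplasma testing and post-thaw viability should all be documented.
- Blots should show MFF expression within roughly twofold of parental, with a similar ratio of phosphorylated to total MFF.
- Staining should show mitochondrial tag signal in at least 90% of cells, with parental morphology restored. Some peroxisomal signal is normal.
- Expression should persist over about ten passages.

Before commissioning, confirm that your parental and knockout cells differ in IRF3 translocation, starting with 1 µg/ml transfected poly(I:C) for two, four and six hours. Repeat this on delivery, since restored morphology does not guarantee restored signalling. If rescue fails, try transient wild-type MFF or the backup pool.

To cover six months, freeze ten early vials per line, thaw afresh every six to eight weeks, and remove selection several days before assays.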